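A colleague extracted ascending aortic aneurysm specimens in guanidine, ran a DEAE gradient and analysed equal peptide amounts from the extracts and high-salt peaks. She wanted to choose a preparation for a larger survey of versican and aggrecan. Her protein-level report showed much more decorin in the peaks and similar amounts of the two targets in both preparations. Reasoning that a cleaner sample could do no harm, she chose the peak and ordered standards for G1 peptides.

The protein-level report cannot support this choice. In aneurysmal aorta, a flat total can combine falling G1 with a tendency for G3 to rise. Cleaved G1 lacks glycosaminoglycan chains and leaves the column before the high-salt peak. Overall proteoglycan enrichment is only around threefold, and removing that background does not repay the loss. Her chosen peptides will probably be weaker in her chosen fraction, however well decorin performs.

She should use those standards in the unfractionated extract to measure total extractable G1. If chain-bearing forms also interest her, she can test G3 alongside G1 in the peak and report each separately. G3 alone does not establish that a molecule is intact.

Her existing data allow a check, which matters because the evidence is too limited to predict any one peptide's loss. She should sum intensities in 50-residue windows and plot log2(peak/extract) against domain position for each donor, looking for negative values across G1. A blot showing versikine in the early fractions and large versican in the late ones would confirm the explanation.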